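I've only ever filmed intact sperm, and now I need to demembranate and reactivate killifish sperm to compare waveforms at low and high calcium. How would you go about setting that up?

I'd adapt a standard fish protocol, testing both calcium extremes from the start.

1. Keep milt on ice in saline that holds it immotile, which depends on the species.
2. Extract for 30 seconds in ten volumes of cold 150 mM potassium acetate, 20 mM HEPES (pH 7.8), 1 mM DTT, 0.5 mM EGTA and 0.04% Triton.
3. Dilute twentyfold into Triton-free buffer containing ATP, 50 µM ADP (for more uniform frequencies), 2 mM magnesium and 2 mM EGTA. Use MaxChelator to set pCa 8, 6, 5 and 4, and readjust the pH afterwards.
4. Try 50, 100, 200 and 1,000 µM ATP, and use whichever keeps most cells beating at pCa 4 throughout. In zebrafish, more ATP speeds beating but can abolish it in high calcium. Killifish may differ.
5. Film on BSA-coated glass at about 500 frames per second and constant temperature, splitting each male across conditions.

Models should stay still without ATP. If few start with it, vary the extraction time, then try 10 µM cAMP.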